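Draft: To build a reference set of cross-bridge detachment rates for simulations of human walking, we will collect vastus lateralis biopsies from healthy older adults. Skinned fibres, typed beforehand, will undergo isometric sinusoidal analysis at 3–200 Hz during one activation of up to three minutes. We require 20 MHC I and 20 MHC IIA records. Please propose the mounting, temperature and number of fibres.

Comments: These blanks would normally be filled from what the material is said to tolerate in other assays. Yet breakdown is a joint product of specimen and method, and copying a limit silently assumes the method too. Reports that fast fibres fail above 15–25°C would push you either to cool them, giving rates too slow for walking muscle, or to prepare several times too many. Those failures probably depend on attachment and movement, both of which you control.

With the following precautions, fast and slow fibres alike survive your activation at 37°C, and only about 3–5% need rejecting.

1. Prepare 23 of each type, enough to cover 12% losses.
2. Fix both ends with dye-marked glutaraldehyde and attach fresh T-clips there.
3. Set sarcomeres to 2.65 µm, activate maximally at 15°C, relax and reset.
4. Warm to 37°C while relaxed, pre-activate, and record with oscillations of 0.05% of fibre length.
5. Reject poor fits and tension losses over 10%. If rejections clearly pass 12%, examine fixation and handling before touching the thermostat.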